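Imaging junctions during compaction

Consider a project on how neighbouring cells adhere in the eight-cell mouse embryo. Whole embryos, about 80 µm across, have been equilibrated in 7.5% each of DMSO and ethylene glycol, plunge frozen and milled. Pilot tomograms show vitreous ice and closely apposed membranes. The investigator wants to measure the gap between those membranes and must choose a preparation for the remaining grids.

Keep the established dose. Equilibrate in 1.75% of each agent for 3 minutes, 2.33% for 3, 3.5% for 6 and 7.5% for 3, then blot and plunge.

This recipe becomes excessive when applied to isolated 6/8-cell blastomeres, which vitrify reliably at 2.33% of each, though not at 1.75%. Surplus cryoprotectant costs contrast, so smaller specimens call for titrating downward. Here, however, the embryos are whole, as the junction measurements require, and are the size the recipe was designed for. The blastomere dose would risk crystalline ice that distorts the membranes.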